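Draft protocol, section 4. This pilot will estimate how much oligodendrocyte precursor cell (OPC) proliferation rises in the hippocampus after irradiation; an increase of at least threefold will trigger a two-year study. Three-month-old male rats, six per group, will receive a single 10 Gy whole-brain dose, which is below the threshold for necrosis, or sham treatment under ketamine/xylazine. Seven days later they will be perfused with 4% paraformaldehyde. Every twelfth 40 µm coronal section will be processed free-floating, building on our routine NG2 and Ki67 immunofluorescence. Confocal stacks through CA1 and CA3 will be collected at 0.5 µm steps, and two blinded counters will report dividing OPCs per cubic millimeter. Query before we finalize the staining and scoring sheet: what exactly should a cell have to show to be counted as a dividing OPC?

Our natural starting point is a Ki67-positive nucleus inside an NG2-positive cell, so let's see whether anything else could meet that definition often enough to matter. A neighbor's nucleus could appear to belong to an OPC in a projection, but 0.5 µm steps give us about fourteen planes through a typical 7 µm nucleus, enough to resolve that. Ki67 also marks cycling rather than completed division, which is acceptable for a proliferation pilot.

Identity is harder, because pericytes express NG2, and activated microglia and macrophages can acquire it after injury. How many would it take to mislead us? If we assume 5,000 OPCs per cubic millimeter with 2% cycling, shams have 100 dividing OPCs, and just 200 extra cells would produce a threefold rise. Against an assumed 10,000 microglia and pericytes in that volume, only 2% need to become double positive.

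Does anything exclude that? Staying below necrosis makes heavy macrophage infiltration less likely, but 10 Gy can still activate resident microglia and injure vessels. Shams cannot subtract an error that arises only after irradiation, and two blinded counters could agree on the same wrong cells. Shape helps with pericytes, but dividing OPCs and activated microglia can both have shortened processes. We don't know that this contamination will occur, but a plausible amount could launch a two-year study. We therefore need a lineage marker those cells lack, and Olig2 suits us because it is nuclear, like Ki67.

We will add Olig2 to the stain and count a cell only if Ki67 and Olig2 occupy the same nucleus, with NG2 outlining that cell's body through consecutive optical planes. Cells positive for NG2 and Ki67 but lacking Olig2 do not count toward the threefold trigger. We can be highly confident that this rule identifies cycling OPCs.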